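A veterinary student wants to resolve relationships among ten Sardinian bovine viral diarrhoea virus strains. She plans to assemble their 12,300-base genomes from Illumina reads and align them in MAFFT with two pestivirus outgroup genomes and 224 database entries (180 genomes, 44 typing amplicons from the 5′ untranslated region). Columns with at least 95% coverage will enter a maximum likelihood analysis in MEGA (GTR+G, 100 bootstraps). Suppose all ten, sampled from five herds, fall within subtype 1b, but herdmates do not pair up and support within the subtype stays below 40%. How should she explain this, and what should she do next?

A coverage cutoff keeps a column only if enough sequences have a base there, and the missing flanks of short sequences count against it. This alignment holds 236 sequences, so a 95% cutoff allows no more than 11 to be missing at any site. The 44 amplicons cover only part of the 5′ untranslated region. Everywhere else, coverage is at most 192 of 236, or 81%, and every column is discarded.

Trimming gappy columns often matters little, and even half of this genome would leave about 6,000 sites. Here, however, the filter leaves only the shared amplicon, roughly 250 bases or 2% of the genome. That conserved stretch can usually assign a subtype, but it contains few differences among close relatives within 1b.

She has therefore built a 5′ untranslated region tree, and the likely explanation for her result is too few informative sites. With support below 40%, the separation of herdmates is unresolved branching. It is not evidence of repeated introductions or movement between herds, and more bootstrap replicates will not supply the missing information.

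She should confirm the number of positions MEGA used, then remove the 44 amplicons and repeat the analysis with the 192 genomes. The same cutoff should now retain most of the genome. An analysis of the 1b genomes with a close outgroup may sharpen the alignment further, while the amplicons can go into a separate typing tree.

Resolution should improve substantially, although nearly identical strains may remain unresolved. Only if herdmates still fall into separate, well-supported lineages should she consider multiple introductions and compare the tree with cattle movement records.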